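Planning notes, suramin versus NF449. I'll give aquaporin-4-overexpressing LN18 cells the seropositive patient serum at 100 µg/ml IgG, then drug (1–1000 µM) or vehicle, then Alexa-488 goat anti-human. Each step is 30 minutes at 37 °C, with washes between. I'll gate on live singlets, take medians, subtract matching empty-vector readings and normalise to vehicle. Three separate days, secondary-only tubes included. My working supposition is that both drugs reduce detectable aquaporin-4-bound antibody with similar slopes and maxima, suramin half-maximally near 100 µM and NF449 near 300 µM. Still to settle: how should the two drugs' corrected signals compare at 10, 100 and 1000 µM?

The primary reagent is whole serum, and suramin binds albumin strongly, so could other serum components distort the curves? They would have to remain in amounts sufficient to soak up micromolar drug, or give drug-sensitive staining peculiar to the aquaporin-4 cells. Serum diluted to 100 µg/ml IgG contains only roughly 5 µM albumin, and nearly all of that is washed away before the drug arrives. Nonspecifically stuck IgG, and any drug effect on it, also appears on the matching empty-vector cells and is subtracted. Both drugs and vehicle share the same serum, so it should not alter the comparison.

For rough numbers, I'll assume a Hill slope of one and near-complete maximal reduction. The fraction remaining is then 1/(1 + concentration/IC50).

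At 10 µM, suramin should leave about 91% of the vehicle signal and NF449 about 97%, a gap probably within day-to-day scatter. At 100 µM, they should leave about 50% and 75%, the clearest separation of the three doses. At 1000 µM, they should leave about 9% and 23%, converging as they approach the shared floor. If that floor is above zero, all these values rise and the gaps shrink, but the order holds.

On a log concentration axis, I expect parallel falling curves, with suramin giving the lower signal and NF449 needing about three times the concentration for the same reduction.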